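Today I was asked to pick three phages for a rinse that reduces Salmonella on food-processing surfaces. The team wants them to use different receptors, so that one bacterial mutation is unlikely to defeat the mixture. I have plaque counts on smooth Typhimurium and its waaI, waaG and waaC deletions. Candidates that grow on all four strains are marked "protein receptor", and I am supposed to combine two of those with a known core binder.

First I need to test the "protein receptor" phages on ΔwaaB, which lacks the core's branch galactose yet keeps O-antigen. Every mutant in the spreadsheet is rough, so a phage could plaque there through an uncovered protein and still need the core on smooth cells. I could unknowingly choose three phages that all depend on one sugar.

I will check by silver stain that the ΔwaaB ladder matches wild type, and add a complemented strain and ΔwaaL. For plating efficiency, I will divide smooth-strain titres by the wild-type titre and truncation titres by the ΔwaaL titre.

I also want adsorption on every strain, however well it plaques. I will begin at 0.01 phage per cell for 20 minutes and take 1 − (supernatant titre / cell-free titre).

Phages that fail on ΔwaaB and recover on complementation share a requirement, so they get one slot at most. The others might still need main-chain sugars, and I will only call them protein-dependent after a knockout in smooth cells supports it. How often such labels are wrong is unknown, so I will check each candidate.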